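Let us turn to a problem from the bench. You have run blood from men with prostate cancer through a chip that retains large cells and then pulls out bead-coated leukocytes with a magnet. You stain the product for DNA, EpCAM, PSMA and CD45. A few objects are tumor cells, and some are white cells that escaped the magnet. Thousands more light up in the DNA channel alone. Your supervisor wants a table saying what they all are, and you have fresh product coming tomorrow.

You may be tempted to call them erythroblasts, or to order more antibodies. Both ideas assume that each nucleus sits inside a cell. Yet the biggest group here can be bare nuclei. They are large enough for the chip to keep, and they lack the surface antigens that your beads and antibodies need. They may make up about half the background, well ahead of erythroblasts.

So give them a stain of their own. Fluorescent concanavalin A binds mannose-containing glycans, including those of the nuclear envelope. Put it alongside DRAQ5, your tumor markers, CD45/CD16, glycophorin A and CD41, and take brightfield pictures too.

This lectin can also bind cell surfaces, so titrate it on intact cells and deliberately isolated nuclei, and put your threshold between them. Permeabilization exposes internal membranes. If you use fixed slides, try staining first, and check that the separation survives fixation.

Now remove the tumor-marker-positive events and sort the rest. Concanavalin A means a bare nucleus, CD45/CD16 a leukocyte, and glycophorin A an erythroblast. A continuous CD41 outline with matching morphology means a megakaryocyte, whereas CD41 dots are just attached platelets. Each class must be below threshold for the other three stains. Anything else stays unclassified, and could include marker-negative tumor cells.

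For your table, divide each count by the milliliters of input blood, and separately by all DNA-positive, tumor-marker-negative events. Confirm in brightfield that your bare nuclei have no cytoplasm, and run healthy blood the same way. These four classes can cover over ninety percent of the background. If you fall far short, revisit staining and thresholds before chasing rare lineages.

The evidence for these proportions is thin, so trust your own counts. Another enrichment may behave differently, and some patients have many more erythroblasts. Nor will the stain tell you where the nuclei came from, or whether processing made them.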